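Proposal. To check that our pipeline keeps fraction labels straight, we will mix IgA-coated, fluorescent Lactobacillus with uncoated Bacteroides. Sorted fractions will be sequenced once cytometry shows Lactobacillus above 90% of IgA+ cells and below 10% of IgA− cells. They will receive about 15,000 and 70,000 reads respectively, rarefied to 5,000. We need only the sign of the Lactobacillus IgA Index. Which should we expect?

Review. Two unequally sampled libraries feed one score here, and a score can shift with things it was never meant to measure. A bacterial colony's halo on oil-misted agar, for example, reflects how far its surfactant travels as well as how active it is. Likewise, raw depth imbalance can move the IgA Index despite rarefaction, perhaps through loss of rare variants, and it may move this value.

But the sign depends only on which fraction holds the larger share of Lactobacillus. That organism will be verified as dominant in one and a small minority in the other, and losing rare variants cannot reverse such a gap.

Expect a positive index if the labels are right, and a negative one if they are swapped. Rarefy and calculate as planned.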